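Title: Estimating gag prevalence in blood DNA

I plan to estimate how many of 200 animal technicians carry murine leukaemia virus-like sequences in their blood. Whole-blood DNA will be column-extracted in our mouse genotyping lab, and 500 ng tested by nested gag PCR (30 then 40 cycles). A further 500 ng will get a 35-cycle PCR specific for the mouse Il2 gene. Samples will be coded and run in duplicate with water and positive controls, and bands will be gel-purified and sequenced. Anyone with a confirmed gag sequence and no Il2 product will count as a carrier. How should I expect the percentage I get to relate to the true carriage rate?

A mouse genotyping lab is likely to have mouse DNA on its pipettes, centrifuges and benches, and that DNA contains dozens of endogenous MLV-related proviruses per genome. Your carrier definition therefore depends on the Il2 PCR detecting any contamination sufficient to give a gag band.

It cannot do that. One mouse cell holds about 6 pg of DNA, with only two copies of Il2. A tenth of a cell's DNA would usually contain no Il2 template but still carry several gag copies. Your 70 cycles of nested PCR can detect those, whereas a single 35-cycle reaction may need roughly ten or more copies to give a band in 500 ng of human DNA. There is thus a range of contamination, plausibly a hundredfold or wider, in which a sample will be gag-positive, Il2-negative and counted as a carrier.

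The other safeguards do not close this gap. Sequencing will confirm the contaminant as authentic gag, duplicates from a contaminated extract can agree, and water added at the PCR stage misses anything introduced during extraction. Coding only prevents biased handling and scoring. Since MLV infection is not established in humans, even a few contaminated tubes could account for all your positives.

Extract the blood and set up the PCRs in a mouse-free lab, interspersing extraction blanks and blood from unexposed people. Replace Il2 with a PCR for mouse IAP elements, present at roughly a thousand copies per genome, and screen the reagents too. Confirm positives on a fresh draw in another lab, ideally by finding proviral junctions with human DNA.

As designed, expect your percentage to overestimate carriage, possibly giving an appreciable figure when the true rate is zero.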